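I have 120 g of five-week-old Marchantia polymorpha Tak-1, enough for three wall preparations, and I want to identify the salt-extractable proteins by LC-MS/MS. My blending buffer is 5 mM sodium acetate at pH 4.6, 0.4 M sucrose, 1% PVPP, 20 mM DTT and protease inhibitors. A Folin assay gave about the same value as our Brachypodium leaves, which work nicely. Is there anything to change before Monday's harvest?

Yes, add fresh 10 mM tris(2-carboxyethyl)phosphine (TCEP) before the thalli enter the blender. Keep the PVPP and 20 mM DTT, and titrate back to pH 4.6, as TCEP hydrochloride swamps dilute acetate.

Your Folin value doesn't predict browning. Thalli that old can yield blackish extracts despite DTT, with oxidized phenolics that bind proteins and persist after gel filtration. TCEP remains effective at low pH and limits their formation.

Some light brown color is normal. The best dose is unknown, so check one preparation by SDS-PAGE before harvesting the rest.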